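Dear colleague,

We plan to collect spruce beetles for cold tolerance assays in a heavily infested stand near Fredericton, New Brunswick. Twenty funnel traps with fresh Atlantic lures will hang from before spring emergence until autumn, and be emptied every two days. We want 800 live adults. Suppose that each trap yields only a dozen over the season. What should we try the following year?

Most people would suspect that you had missed the flight, but your traps will be out for all of it.

I would look instead at the assumption that a product named for a region speaks that region's chemical dialect. Where populations differ in their signals, an established recipe can include something the residents scarcely use, or lack something they rely on. Few may then arrive, however many live nearby.

Your lure combines frontalin, seudenol and spruce terpenes, whereas eastern beetles' own output points to MCOL with seudenol. That difference would probably explain a thin catch, and you might abandon a perfectly good stand because of it.

Next try MCOL, seudenol and spruce terpenes, leaving frontalin out. In New Brunswick this catches around four to ten times as many, although the evidence is limited. Don't just clip an MCOL dispenser beside the old lure, because that full mixture is untested and the frontalin blends tried there do poorly. Whether frontalin actually repels is unknown. Set out ten randomized blocks holding the Atlantic lure, the eastern blend, and the eastern blend plus frontalin, with constant terpenes and 15 m spacing, and move your collecting traps to whichever catches most.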